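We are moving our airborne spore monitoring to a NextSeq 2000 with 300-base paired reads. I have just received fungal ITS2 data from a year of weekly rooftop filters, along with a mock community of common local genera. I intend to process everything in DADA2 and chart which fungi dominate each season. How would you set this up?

Add per-read quality trimming ahead of the filter. Particular fungi can lose base quality in the middle of their ITS2 reads, which then get rejected or will not merge. A whole seasonal peak could go missing that way, and extra cycles do not repair a bad tail.

1. Take off primers and read-through, and examine each week's quality in both directions.
2. Put every library through Trimmomatic PE with SLIDINGWINDOW:5:20, which ends a read where a five-base window first averages under Q20. Carry forward only the paired outputs.
3. Set filterAndTrim to truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors, checking the fit because your instrument bins quality scores, then denoise and merge.
4. Plot the fraction of raw pairs merged by week, and investigate dips.
5. Process a copy without Trimmomatic and see which genera gain or lose reads.

Support for these settings comes from a narrow range of fungi and 250-base reads, so test them on your mock. Ease the trimming if long amplicons no longer retain 12 bases of overlap.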